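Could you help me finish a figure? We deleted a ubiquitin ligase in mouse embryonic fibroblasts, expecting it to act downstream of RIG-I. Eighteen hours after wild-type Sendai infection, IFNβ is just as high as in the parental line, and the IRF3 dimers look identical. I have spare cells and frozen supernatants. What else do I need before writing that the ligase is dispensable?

Change the stimulus first, because wild-type Sendai can induce strong, equal interferon even when a contributor is missing. Compare it side by side with an established C- or V-deficient strain, Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA.

Normal IRF3 dimers leave two branches untested. Check NF-κB through IL-6, starting with your frozen supernatants, and IRF7 through an early time course of non-α4 IFNα transcripts. Confirm any defect by restoring the ligase.

Evidence for this masking is limited to one adaptor, so your conclusion may hold. For now, call the ligase's role unresolved.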